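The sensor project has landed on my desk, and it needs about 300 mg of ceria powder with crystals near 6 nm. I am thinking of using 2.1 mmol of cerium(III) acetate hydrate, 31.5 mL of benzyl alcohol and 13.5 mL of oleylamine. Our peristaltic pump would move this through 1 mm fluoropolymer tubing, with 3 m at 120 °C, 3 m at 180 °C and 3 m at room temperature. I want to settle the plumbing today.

I should pump water in with the precursor and let it boil. Sending water into a 180 °C coil feels wrong, but this ceria mixture blocks the tube when it travels alone and keeps moving when water divides it into droplets. Steam pressure might contribute, or the droplets might be enough, and my plumbing is the same either way.

I'll dry the acetate for 10 minutes at 130 °C and stir it into the two liquids at room temperature. An unheated T-fitting goes ahead of the first hot section, taking precursor at 2 mL/min and water at 1.5 mL/min. I'll clamp the outlet into a vented bottle behind a shield in the hood.

My 45 mL will last about 22 minutes, which should give around 350 mg of powder with 6 nm crystals. It needs three washes with ethanol and cyclohexane, followed by vacuum drying without heat. About a fifth of the weight won't be ceria, so I'll correct the yield by thermogravimetry. I'll install the water line this afternoon.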